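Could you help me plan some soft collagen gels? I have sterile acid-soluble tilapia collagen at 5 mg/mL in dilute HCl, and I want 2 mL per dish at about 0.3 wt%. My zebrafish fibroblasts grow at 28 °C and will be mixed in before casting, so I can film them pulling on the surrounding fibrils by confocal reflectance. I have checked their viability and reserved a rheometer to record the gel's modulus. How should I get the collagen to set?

Use ordinary neutralization. Skipping it makes sense when you want clear gels of graded stiffness for seeding on top. There you would crosslink the acidic solution with 22–100 mM EDC and a tenth as much NHS. Your cells, however, will sit inside the gel and pull on fibrils. Direct crosslinking would suppress those fibrils and expose the cells to acid and reactive chemicals.

1. Chill the collagen, tubes and buffers on ice.
2. For each dish, gently combine 1.2 mL of collagen with 0.18 mL of 10× PBS.
3. Add 0.1 M NaOH in small portions until the pH is 7.2–7.4, then bring the volume to 1.8 mL with sterile water.
4. Fold in 0.2 mL of cells in medium and pour immediately into a glass-bottomed dish.
5. Incubate at 28 °C until set, checking from 30 minutes onward, and then cover with medium.

Some cloudiness is expected as fibrils form. Setting time varies by lot, so try a cell-free dish first, confirm its fibrils by reflectance, and measure a matching gel's modulus at 28 °C.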